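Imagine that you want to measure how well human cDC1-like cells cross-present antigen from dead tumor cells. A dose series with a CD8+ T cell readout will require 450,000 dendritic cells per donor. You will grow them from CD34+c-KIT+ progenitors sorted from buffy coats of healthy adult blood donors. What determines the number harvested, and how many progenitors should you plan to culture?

Every harvested cell descends from a plated progenitor, so the harvest is N = P × E × F. Here P is the progenitor input, E is live cells recovered per progenitor, and F is the cDC1-like fraction. A buffy coat limits P, leaving E and F to improve.

Cord blood protocols raise E with a feeder-free week in cytokines. Non-mobilized adult progenitors fail to expand during that week. Direct plating with an adapted cocktail recovers more live cells, though it remains unclear whether the timing or the cytokines are responsible.

The major gain comes from substituting human bone marrow mesenchymal stromal cells (MSCs) for parental OP9. This raises E about tenfold and increases F too. Probably the MSCs sustain growth while OP9-hDLL1 provides the Notch signal for differentiation. The procedure follows from these two choices.

1. Irradiate MSCs with 16 Gy and OP9-hDLL1 with 30 Gy.
2. Combine them 3:1 and dispense 3,000 per well into round-bottom 96-well plates, in IMDM supplemented with 10% fetal calf serum and 50 μM β-mercaptoethanol.
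3. Wait 24 hours, then introduce 1,000 progenitors per well with 100 ng/mL FLT3L, 5 ng/mL SCF, 5 ng/mL TPO, 5 ng/mL GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
4. Change half the medium, with its cytokines, at six- to seven-day intervals, and harvest between days 14 and 21.

For planning, E is near 100 by day 14 and E × F is near 45. Thus P = 450,000 / 45 = 10,000, or ten wells. That count is generous, so allow extra if you require the full cDC1 phenotype.

Is the gain guaranteed? It is not, because findings are mixed across labs. Divide two or three donors among pre-expansion followed by OP9/OP9-hDLL1, direct OP9/OP9-hDLL1 and direct MSC/OP9-hDLL1. Keep ratios at 3:1, give parental OP9 30 Gy, and match cytokines in the direct arms. After 14 days on feeders, measure live and XCR1+CLEC9A+ cells per starting progenitor. Take MSCs if they are clearly superior, or else the simplest sufficient condition, and recalculate P from your own yield.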